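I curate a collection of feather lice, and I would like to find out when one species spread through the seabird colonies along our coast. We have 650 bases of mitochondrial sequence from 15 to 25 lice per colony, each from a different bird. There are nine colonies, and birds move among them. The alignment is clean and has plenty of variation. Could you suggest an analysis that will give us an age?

Most people would fit Arlequin's spatial expansion model and accept τ wherever the fit is not rejected. However, if pairwise differences form two nonzero peaks, that model can pass while following only the dominant one. Colonies with identical histories may then appear to differ severalfold in age.

Fit each polymorphic colony, but lay the expected curve over the observed one and look for an ignored peak. Next, pool the colonies, since any one can lose a peak by chance. Pooling can also create peaks, so check that they recur within colonies.

With one consistent, well-fitted peak, use τ and its bootstrap interval. With two, do not average. Simulate one and two expansions in a spatial coalescent program, matching your sample sizes, and compare your curves with the mean, 95% envelope and individual runs of 1,000 replicates.

Date each supported peak as mode × g/(2μ × 650), where g is louse generation time in years and μ is the per-site rate per generation. Two dates would remain provisional, because secondary contact can look similar, so check nuclear markers.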